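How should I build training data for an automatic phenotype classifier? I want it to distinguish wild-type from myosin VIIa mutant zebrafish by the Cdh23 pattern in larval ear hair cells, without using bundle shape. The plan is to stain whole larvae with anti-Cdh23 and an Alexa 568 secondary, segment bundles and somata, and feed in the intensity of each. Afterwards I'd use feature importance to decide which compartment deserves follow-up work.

Change the staining before collecting the training set. With that secondary, bundles label in both genotypes and somata label in neither. Your model would find the soma uninformative, yet wild-type somata hold a Cdh23 pool whose staining is drastically reduced in these mutants. It lies below your stain's detection limit, so the difference never reaches the images.

You can reveal it by combining a biotinylated secondary, avidin-biotin-peroxidase complex and fluorescent tyramide:

1. Give larvae 48 hours in fixative (4% paraformaldehyde, 4% sucrose and 0.15 mM CaCl2 in PBS). After washing, permeabilize for 9 hours in 5% Tween-20 in PBS, then fix for another 20 minutes.
2. Block for 2 hours or longer in PBST (PBS with 0.01% Tween-20) containing 10% each of goat serum and BSA.
3. Leave in 1:500 primary overnight at 4°C. Wash in PBST five times, 30 minutes each, then refix for 20 minutes, rinse and block again.
4. Leave in 1:250 biotinylated secondary overnight at 4°C, and wash the same way.
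5. Dilute Vectastain Elite A and B together in block, each at 1:100. Let them stand for 20 minutes, add to the larvae for 25 minutes, and wash at least four times for 5 minutes.
6. Add tyramide at 1:50 in prewarmed amplification buffer for 20 minutes. Stop in cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20, then wash.

Develop both genotypes identically, or the model may learn your handling differences. Keep bundle and soma intensities as separate features, and don't present either as a fold change in protein. A strong soma feature also won't identify a mechanism, since it remains unsettled whether transport, production or survival of Cdh23 changes.

Check that wild-type somata are visibly labelled, then train on the amplified images.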